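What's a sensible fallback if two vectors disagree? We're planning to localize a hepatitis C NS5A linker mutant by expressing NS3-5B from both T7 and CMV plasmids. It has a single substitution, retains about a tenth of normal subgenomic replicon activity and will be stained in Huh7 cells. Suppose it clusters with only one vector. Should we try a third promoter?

Best answer: All three tests would omit the activity you want to understand. When stand-ins disagree, another stand-in can't tell you which is faithful. None of these plasmids supports viral RNA replication, so a majority vote could enshrine an artifact or bury a real defect. Some NS5A mutants cluster from plasmids yet look normal in replicons, and conflicting plasmid reports on S225A remain unexplained.

Your mutant still replicates, so use that. Outcomes vary from lab to lab, which makes your own check necessary. Image its replicon at 72 to 96 hours with wild type, a polymerase-dead control and two domain II mutants whose replication and protein levels you've confirmed are equally low. Clustering absent from those two can't be put down to low replication alone. If you still want to resolve the vector disagreement, run both side by side, each with wild type.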